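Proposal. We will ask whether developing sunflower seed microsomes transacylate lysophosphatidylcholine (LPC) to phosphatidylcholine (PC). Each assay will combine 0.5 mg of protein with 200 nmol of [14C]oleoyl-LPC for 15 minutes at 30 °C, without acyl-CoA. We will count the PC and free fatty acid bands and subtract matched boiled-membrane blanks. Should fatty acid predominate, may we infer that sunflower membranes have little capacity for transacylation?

Review. Many readers will worry about fatty acid contaminating the stock or forming spontaneously, but your blanks account for both.

My concern is the reliance on a single, very generous input. Where two outcomes compete, more drive can alter which one wins. Premixed bone cement offers an example: grinding its powder finer changes which mineral forms without improving conversion, probably by restricting water entry.

Your drive is 400 nmol of LPC per mg, nearly thirty times the roughly 14 nmol/mg native to safflower microsomes. In safflower, transacylation dominates near the native level, whereas a large excess can give mostly fatty acid. That effect is poorly documented, its cause is unknown, and in sunflower it is only a suspicion. Still, you could dismiss an activity that your own assay had concealed.

Please measure sunflower's endogenous LPC per tube, E, by isolating the band and quantifying its methyl esters against an internal standard. Set the addition, A, at or slightly below E. A series at 0.5, 1, 2 and 5 times E should reveal whether the split depends on dose. Include diacylglycerol in the transacylation total, since new PC probably feeds it, and calculate amounts with the stock specific activity scaled by A/(A + E).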